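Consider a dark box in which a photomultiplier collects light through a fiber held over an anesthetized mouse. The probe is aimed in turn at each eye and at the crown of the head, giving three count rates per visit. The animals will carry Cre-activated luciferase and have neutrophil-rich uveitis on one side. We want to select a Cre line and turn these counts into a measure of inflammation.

The usual choice is the most neutrophil-specific driver, S100A8-Cre, but specificity among leukocytes ignores light from surrounding tissue. Let g be session brightness, S infiltrate light, B local background and F fur light. The readings are approximately I = g(S + B), C = gB and H = gF. Thus (I − C)/H = S/F, which cancels g. Subtraction leaves background noise, however, so a large B can bury S. This may explain why S100A8-Cre can miss uveitis in living animals. Choose the broader myeloid driver LysM-Cre and, because evidence is sparse, verify contrast against shams with your probe.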